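A loop deletion is meant to reveal what the loop contributes to an enzyme. In a DNA polymerase, borrowed deletion boundaries can also take out an arginine that positions the DNA. Activity collapses and the loop gets the credit, yet sparing that arginine preserves activity.

Whenever a removed segment has an overlooked second role, the measured defect overstates the role under study.

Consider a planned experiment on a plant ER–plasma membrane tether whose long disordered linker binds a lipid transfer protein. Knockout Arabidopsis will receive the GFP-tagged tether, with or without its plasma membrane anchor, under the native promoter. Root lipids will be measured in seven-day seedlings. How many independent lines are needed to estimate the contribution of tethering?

The anchor, like the loop, may include something the remaining protein relies on. If so, every truncated line will share the extra defect, and replication will only sharpen an inflated estimate.

Yeast Ist2 shows how this can happen. Without its plasma-membrane-binding end, it can mislocalize and appear aggregated instead of dispersing through the ER. Rescue by a different anchor suggests that its tail needs attachment at both ends. The evidence across laboratories is mixed, and plants may differ.

Therefore validate before counting lines. Image a few beside full-length controls and an ER marker, looking for a nuclear ring without stray puncta. Re-anchoring would restore tethering too, so it cannot separate the roles as sparing the arginine does. If the truncation fails, pilot an untested graft of the partner-binding region onto an ER resident. Confirm localization and recruitment, then calculate line numbers from that construct's variability.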